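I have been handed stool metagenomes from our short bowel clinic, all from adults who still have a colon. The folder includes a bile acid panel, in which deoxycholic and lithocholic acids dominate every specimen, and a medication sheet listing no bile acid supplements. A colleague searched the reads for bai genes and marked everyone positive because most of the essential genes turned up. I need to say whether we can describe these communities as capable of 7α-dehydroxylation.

When would I distrust that count? It misleads in guts that may have lost their producers, because baiA, baiB, baiCD, baiF and baiH can all appear with almost no secondary bile acids, probably through related enzymes in other bacteria. There I would rest the call on baiE, searched with diverse references.

But these specimens are all rich in the pathway's products, and nobody is taking them as medicine. Producers are present, so there is no nonproducing community here to mislabel. I will keep my colleague's calls and report the chemistry beside them.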